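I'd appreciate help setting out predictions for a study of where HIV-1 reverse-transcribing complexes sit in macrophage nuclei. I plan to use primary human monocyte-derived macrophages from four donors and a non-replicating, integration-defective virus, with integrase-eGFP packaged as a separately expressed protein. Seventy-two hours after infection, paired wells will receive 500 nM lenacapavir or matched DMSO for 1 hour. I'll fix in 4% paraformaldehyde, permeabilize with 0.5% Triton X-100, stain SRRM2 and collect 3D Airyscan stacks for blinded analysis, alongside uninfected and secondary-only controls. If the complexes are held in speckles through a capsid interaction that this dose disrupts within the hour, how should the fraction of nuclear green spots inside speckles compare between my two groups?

Let's start with what a green spot represents. Integrase-eGFP is packaged inside the core, so after 72 hours we are mostly seeing nuclear capsids or their remnants, often clustered in macrophages. Capsid binding to CPSF6 helps concentrate them in speckles, and lenacapavir occupies the same pocket. Nuclear entry has largely happened before we add drug, so one hour of treatment mainly tests retention.

Could we be watching tagged integrase leave while the viral DNA stays behind? The tag isn't covalently attached to the genome, and this dose can damage capsids. But freely released integrase would disperse into a faint background. To give us a false relocation, much of it would have to travel as compact, bright objects separate from the complexes. It is more likely that those objects are capsids or remnants moving with their contents. Some may lack finished DNA, and exposed DNA may separate locally, so we would need a DNA label to claim where each genome ends up. Neither possibility reverses our prediction for green spots.

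We should also consider whether the denominator changes. If clusters split or spots fade, the fraction could shift without equivalent movement. Producing a large fall that way would take substantial splitting outside speckles or selective loss inside them, which we would see in spot counts and intensities from the same stacks. A capsid-directed drug is also unlikely to shrink the SRRM2 compartment appreciably within an hour.

So, under your hypothesis, we expect a clearly lower fraction of nuclear green spots inside speckles with lenacapavir than with DMSO in each donor pair. Most control spots should lie within SRRM2 regions, while treated spots should shift to their edges or the surrounding nucleoplasm. The fraction needn't reach zero, because large complexes move slowly and some overlap occurs by chance. Distance to the speckle boundary will help us capture short displacements.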